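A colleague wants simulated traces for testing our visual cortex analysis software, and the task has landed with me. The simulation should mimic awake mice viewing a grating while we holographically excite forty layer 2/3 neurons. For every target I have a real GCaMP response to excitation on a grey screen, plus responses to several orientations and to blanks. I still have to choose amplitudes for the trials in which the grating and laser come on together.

My first thought was to add the laser response P to the grating response S and shrink everything to allow for inhibition. That could put the loss in the wrong cells. In barrel cortex, neurons well driven by the stimulus retain about the whole sum, and poorly matched neurons bear the shortfall. Leaving inhibition out entirely would inflate that second group.

I will label preference from the orientation trials and score responsiveness as 2 × AUC − 1, using the area under the ROC curve for grating versus blank. High-scoring cells that prefer the displayed grating get P + S. All others get P + S − D. A visually silent target will thus come out dimmer with the grating than without it.

D must stay adjustable. The whisker value of about 0.1 ΔF/F is only a placeholder in another area, and even the selectivity needs checking. I will request a session mixing grating, laser, combined and blank trials, compute P + S minus the combined response by class, and see whether it vanishes at high scores.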